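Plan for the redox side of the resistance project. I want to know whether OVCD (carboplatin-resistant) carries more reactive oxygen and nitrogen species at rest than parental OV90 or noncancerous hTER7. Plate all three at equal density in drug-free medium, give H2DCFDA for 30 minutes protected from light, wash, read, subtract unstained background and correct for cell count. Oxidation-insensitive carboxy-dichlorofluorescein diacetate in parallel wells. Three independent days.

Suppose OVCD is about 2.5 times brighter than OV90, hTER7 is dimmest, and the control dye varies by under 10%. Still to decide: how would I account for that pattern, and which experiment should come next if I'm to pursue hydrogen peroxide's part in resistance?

I picture what the dye meets during those 30 minutes. It enters the cell, esterases trap it, some is pumped out, and some is oxidised. A larger cell, or one with more esterase or slower export, would look brighter without extra oxidant. But the control dye faces much the same handling and varies by under 10%, far too little to explain a 150% increase.

The cells, meanwhile, experience a medium change, a wash and brief illumination. They aren't responding to freshly added carboplatin, and all three lines get the same mild disturbance. With a prompt read in warm, glucose-containing buffer, I'd expect them to remain close to their resting state.

Then I consider what oxidises the probe. It barely reacts with hydrogen peroxide directly, relying on iron, haem or peroxidases, and it also responds to radicals derived from peroxynitrite. More labile iron in OVCD could plausibly contribute a fair share of the difference. That would matter if I claimed 2.5 times as much peroxide, but my question concerns reactive species broadly, and iron-driven radical formation is itself part of that oxidant burden.

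So I'd read the pattern as higher resting oxidant activity in OVCD than OV90, with hTER7 lowest. My working explanation is that transformation raises oxidant production and carboplatin selection has favoured cells that sustain still more, perhaps from mitochondria or NADPH oxidases, while adapting to tolerate it. Next I'd measure peroxide specifically in all three lines, using HyPer7 or catalase-sensitive Amplex Red signal. If it is elevated, I'd lower it with PEG-catalase or catalase overexpression, confirm the fall, and compare carboplatin dose responses in OVCD and OV90. Preferential resensitisation of OVCD would support a role for peroxide in resistance, while an unchanged response would suggest it merely accompanies resistance.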